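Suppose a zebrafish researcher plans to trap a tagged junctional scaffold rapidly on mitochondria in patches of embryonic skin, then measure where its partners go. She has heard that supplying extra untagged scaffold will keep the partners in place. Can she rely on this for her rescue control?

Extra scaffold is worth trying, but protection is only a hope. With its ordinary untagged supply, a fly wing still releases Prickle when tagged Dishevelled is sequestered, as do untargeted distal neighbors. Nulls lack this release, and after cleavage it fades within an hour. Fish may differ, so she should trap quickly, fix immediately and an hour later, and stain several partners inside and on every side of patches, alongside uninduced, induction-only and trap-only embryos. She should accept only a dose that holds the partners in place, and use separate embryos as controls if neighbors respond.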